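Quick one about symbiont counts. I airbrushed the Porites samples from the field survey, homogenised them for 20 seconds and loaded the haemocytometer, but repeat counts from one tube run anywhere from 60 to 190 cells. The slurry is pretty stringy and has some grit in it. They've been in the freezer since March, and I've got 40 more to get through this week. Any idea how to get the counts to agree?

Mucus is the likeliest problem, because it traps cells in clumps and Porites makes plenty. Homogenise for 60 seconds in bursts on ice, then pass the slurry five to ten times through a 21-gauge needle, followed by a 25-gauge. If it stays stringy, spin at about 1,500 g for five minutes and resuspend in filtered seawater with 0.01 to 0.1% SDS. Set aside any chlorophyll or protein aliquots first, and record every volume.

Grit can also lift the coverslip and change the chamber volume. Before the needle step, let it sink for about ten seconds, pour off the suspension, then rinse the grit and pool the rinse. Symbionts settle quickly too, so vortex immediately before every loading.

Try this on one tube first, counting six separate loadings of at least 100 cells and aiming for a coefficient of variation around 10 to 15%. Clumps mean mucus remains, while missing Newton's rings at the coverslip edges suggest grit. Freezing shouldn't cause this scatter within a tube, but check that the cells still look intact.

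If clumps persist, warm an aliquot in 1 M NaOH at 37°C, checking every 15 minutes that the mucus is clearing and the cells are surviving. Then use one method for all 40, and recount the earlier tubes.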